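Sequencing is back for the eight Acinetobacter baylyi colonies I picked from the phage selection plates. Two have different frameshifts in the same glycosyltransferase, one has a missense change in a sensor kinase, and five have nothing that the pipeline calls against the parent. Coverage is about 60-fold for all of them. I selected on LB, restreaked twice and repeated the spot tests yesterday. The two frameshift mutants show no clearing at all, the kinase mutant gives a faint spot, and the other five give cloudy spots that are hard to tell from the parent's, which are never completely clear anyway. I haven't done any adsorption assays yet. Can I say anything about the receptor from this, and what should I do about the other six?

Yes, provisionally. Two different frameshifts in one glycosyltransferase, both giving complete resistance, are strong evidence that the phage needs a surface glycan made by that enzyme. You can't yet say that the glycan is the receptor, or whether it is capsule, lipooligosaccharide or a protein modification. The gene's neighbours should help, with a capsule locus being a good bet in Acinetobacter.

To establish it, measure adsorption to the parent and both mutants. Mix about 10^8 cells/mL with phage at an MOI of 0.01, and titre filtered samples over 20 minutes alongside a cell-free control. Then complement the gene, which also tests for polar effects. If your strain is ADP1, natural transformation makes a clean deletion or repair easy too. Lost adsorption that returns with complementation would justify calling the glycan the likely receptor, and an Alcian blue or silver-stained gel of surface polysaccharides would help identify it.

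The five without calls are most likely sensitive cells that escaped selection, which is unsurprising when the parent never clears fully. Spot tenfold phage dilutions on all eight and the parent, since efficiency of plating reveals partial resistance that a single spot hides. If those five match the parent, drop them. If any is reproducibly resistant, look for insertion sequences and larger deletions with breseq or a de novo assembly, because ordinary variant callers miss these and IS1236 is active in ADP1. Your coverage is ample. Check the unmapped reads for phage too, in case of lysogeny.

The kinase mutant is worth keeping as a secondary lead. It might alter how much glycan is made, but a single missense change could be a passenger. If its plating efficiency is reduced, include it in the adsorption assay and rebuild the mutation in the parent before claiming anything.

Should you want more mutants, first look for conditions in which the phage clears the parent. Cells growing in LB may display too little of the glycan, letting sensitive ones survive. Changing medium doesn't help every phage, so check by comparing the parent's growth curves with and without phage in LB and a minimal medium. Use whichever clears best for precultures, selection, retesting and adsorption assays. Select from independent cultures with more phage and test resistance before sequencing.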